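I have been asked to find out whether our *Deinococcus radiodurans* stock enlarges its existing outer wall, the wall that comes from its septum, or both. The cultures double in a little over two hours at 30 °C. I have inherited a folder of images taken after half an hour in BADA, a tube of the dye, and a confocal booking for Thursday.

My instinct is to look for the brightest wall, but that would mislead me. This pulse leaves septa essentially unlabeled even while they grow. I can use that contrast as a landmark, provided the dye stays where it was incorporated.

I will give exponential cells 30 µM BADA for 15 minutes, add 15 µM Nile Red for another 15, and wash. The evidence for dark septa is limited, so I will first confirm green outlines and red-only partitions in separate channels. The rest of the culture goes back into the incubator for one doubling, since two-laser time-lapse imaging can arrest growth. I must check that it doubles normally.

At each time, I want 40–50 newly separated, symmetric pairs without fresh ingrowth, drawn from independent cultures. Initially I will measure one cell's green wall and red-only septum. Afterward I will measure both kinds of stretch around a daughter pair's exterior, omitting the new septum. Fitted ellipses give the arc lengths, and Mann–Whitney tests compare the times. Longer green means peripheral growth, longer red-only means septum-derived growth, and I expect both.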